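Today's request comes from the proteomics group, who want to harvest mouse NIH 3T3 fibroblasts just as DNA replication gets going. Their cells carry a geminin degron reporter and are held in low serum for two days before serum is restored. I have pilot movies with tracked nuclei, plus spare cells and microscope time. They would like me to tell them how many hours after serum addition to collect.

Most people would take the median reporter onset and harvest then. But onset marks APC/C-Cdh1 inactivation, and in MCF10A cells coming out of starvation, detectable synthesis follows about an hour later. If these fibroblasts behave similarly, I would collect too soon. The evidence comes from one human line, so I need to measure their delay myself.

I will film released and cycling wells and find each onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0). While many cells are entering S phase, I will pulse EdU for 10–15 minutes, fix immediately and match nuclei to traces. Then I will group cells by time since onset in 20–30 minute bins, aiming for over 50 per bin. Each condition's delay, d, is where median EdU climbs and stays above reporter-low G1 cells.

I want consistent replicates and a cycling delay near zero, and I will look for early starters on a log plot. The harvest time will be the median of t0 + d − release time, though individual cells will scatter around it.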